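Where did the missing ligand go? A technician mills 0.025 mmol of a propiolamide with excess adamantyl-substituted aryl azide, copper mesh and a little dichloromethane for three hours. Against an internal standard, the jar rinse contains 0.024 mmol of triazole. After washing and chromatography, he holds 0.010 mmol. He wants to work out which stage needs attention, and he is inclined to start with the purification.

Product must first form and then survive isolation, so isolated yield equals crude yield multiplied by recovery. Here, crude yield is 0.024/0.025, or 96%, and recovery is 0.010/0.024, or about 42%.

When bulky partners react incompletely on mesh, the first factor is small, and sodium ascorbate with 6–8 h of milling can raise it greatly. His rinse already holds nearly all the possible product, so that problem is absent. He should keep his milling conditions and troubleshoot purification as planned, checking the washes, remaining fractions and silica for triazole.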